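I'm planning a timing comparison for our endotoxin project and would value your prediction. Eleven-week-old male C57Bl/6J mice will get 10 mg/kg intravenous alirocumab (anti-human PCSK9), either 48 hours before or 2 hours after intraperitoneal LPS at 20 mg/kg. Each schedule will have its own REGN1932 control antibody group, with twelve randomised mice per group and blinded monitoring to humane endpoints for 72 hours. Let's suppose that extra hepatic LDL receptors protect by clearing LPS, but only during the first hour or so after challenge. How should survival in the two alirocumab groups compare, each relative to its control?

A misleading outcome here would be no benefit on either schedule, with both control groups behaving normally. Working backwards, the step that REGN1932 cannot verify is whether alirocumab actually raised hepatic LDL receptors. Because the antibody was raised against human PCSK9, weak binding to the mouse protein is a fair concern. However, alirocumab cross-reacts with mouse PCSK9, and 10 mg/kg gives initial plasma concentrations of roughly a micromolar, against a target present at a few nanomolar. Binding would have to be very poor for that excess to fail, so this explanation is unlikely. Liver LDL receptor levels in a few satellite mice would confirm engagement.

A second possibility is that the challenge masks real protection. LPS at 20 mg/kg is severe, and absorption from the peritoneum continues beyond the first hour. Extra early clearance might therefore delay humane endpoints without rescuing many animals. This could plausibly shrink the benefit, but it would not reverse the ordering of the schedules under the stated assumption.

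That ordering follows from the timing. Alirocumab prevents receptor degradation, so receptors accumulate over hours. Dosing 48 hours beforehand allows that accumulation, and the antibody persists long enough to maintain it at challenge. Dosing 2 hours afterwards begins about an hour after the protective window has closed, and the extra receptors arrive later still.

The pretreated group should therefore survive better than its control, through later endpoints, more survivors at 72 hours, or both, while the group treated after LPS should survive about the same as its control. The size of the pretreatment benefit cannot be derived from the assumption, and a modest one may not be resolved with twelve mice per group.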